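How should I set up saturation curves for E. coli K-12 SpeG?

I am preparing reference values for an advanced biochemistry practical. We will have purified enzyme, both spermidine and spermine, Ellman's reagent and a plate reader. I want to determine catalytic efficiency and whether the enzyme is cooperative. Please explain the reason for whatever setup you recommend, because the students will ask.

Compare enzyme pre-incubated with polyamine against enzyme kept free of it, with everything else equal. A single assay started with enzyme cannot show whether weak activity or cooperativity is a fixed property.

For Staphylococcus aureus SpeG, pre-incubation together with detergent, lower temperature, less enzyme and more acetyl-CoA increases apparent efficiency over a thousandfold and lessens cooperativity. The cause is unresolved. Spermine binds an allosteric site and moves a loop, so it may prime the enzyme. Alternatively, warm assays without detergent may lose active protein or consume too much substrate. A pre-incubation benefit is also reported in Bacillus thuringiensis, but is not established for your homolog.

Try this recipe, which works for tag-cleaved, reductant-free staphylococcal protein.

1. Mix a buffer of 70 mM Bicine pH 8.0, 40 mM NaCl and 0.01% Triton X-100. Skip albumin, since it can be acetylated.
2. Store enzyme in it at 100 µg/mL and −80 °C, with 4 mM test polyamine or, for the control, none.
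3. Prepare 40× stocks to give about 1 nM final monomer for spermine or 2.5 nM for spermidine. Include 0.4 mM polyamine in treated stocks only.
4. Dilute each twentyfold into buffered polyamine at double the final concentrations, reaching 1.5 mM final. Allow for roughly 10 µM carryover from treated stocks. Test whether waiting longer matters, as there is no established holding time.
5. Start 50 µL portions with 50 µL of 2 mM acetyl-CoA in 70 mM Bicine pH 8.0. Leave for five minutes at 22 °C.
6. Quench with 100 µL of 6 M guanidine-HCl. Develop with 100 µL of 0.4 mM DTNB plus 1 mM EDTA. Make both in 100 mM Tris pH 8.0, and measure at 405 nm against thiol standards and enzyme-free blanks.

Verify that product accumulates linearly, especially at low polyamine. If it does not, try less enzyme or time first. Fit both Hill and Michaelis–Menten equations. Let the paired curves decide whether the class pre-incubates, and print the conditions and addition order beside your reference values.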